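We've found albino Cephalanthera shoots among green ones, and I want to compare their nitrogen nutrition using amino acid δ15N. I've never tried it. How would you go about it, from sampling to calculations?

I would compare matched albino and green shoots alongside ordinary green plants, and send the powders to a lab experienced with plant amino acid δ15N. Setting up the method yourself can take months.

- Aim for six to eight pairs at early flowering, taking the same leaf position before the albinos start browning. Choose shoots unlikely to share a rhizome, and check permit requirements. Add two or three autotrophic, non-legume species near each pair, plus fruit bodies of likely fungal partners if available.
- Keep samples cold, freeze-dry and mill them. Allow 10 to 20 mg for amino acids and 2 to 4 mg for bulk δ13C, δ15N and %N.
- Hydrolyse in 6 M HCl under nitrogen at 110 °C for 20 to 24 hours, with norleucine as an internal standard. Defat, then clean up by cation exchange to remove interfering plant material. Hydrolysis merges glutamine with glutamic acid (Glx) and asparagine with aspartic acid (Asx).
- Use the lab's established derivatives, usually N-acetyl or N-pivaloyl isopropyl esters, for GC-C-IRMS. Ask for duplicate or triplicate injections, standards every five or six runs, and the chromatograms. Expect precision of 0.5 to 1‰, and keep each pair in one batch.

For each amino acid, subtract the local reference mean, then calculate albino minus green differences with confidence intervals, using pairs as replicates. Clear enrichment of both Glx and Phe over the references supports uptake of fungal organic nitrogen, though its size does not measure dependence. If you have the fungus, subtract its values too, expecting a larger rise in Phe than in Glx. An ordination after centring each sample on its own mean shows whether the pattern differs beyond overall enrichment.

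The conventional trophic position is 1 + (δ15N Glx − δ15N Phe + 8.4)/7.6, but even albinos may score 1 or less. The fungus raises Glx and the plant's metabolism appears to raise Phe, so subtracting them cancels the signal. The 8.4‰ offset also varies widely among plants, so treat the result only as an index and report Glx and Phe separately.

Start with three pairs and their references before committing the rest. Similar values would be plausible, since green Cephalanthera also obtain much of their nitrogen from fungi. If your real interest is overall fungal dependence, bulk δ13C is cheaper and more likely to separate the two forms.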